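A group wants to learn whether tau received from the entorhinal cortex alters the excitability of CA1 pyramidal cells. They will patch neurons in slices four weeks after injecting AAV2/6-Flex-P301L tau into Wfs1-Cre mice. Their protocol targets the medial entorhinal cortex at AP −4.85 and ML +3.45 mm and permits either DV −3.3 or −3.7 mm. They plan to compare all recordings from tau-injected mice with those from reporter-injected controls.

1. Which depth should they specify?

They should use −3.3 mm, which gives CA1-selective spread. At −3.7 mm, tau reaches the dentate gyrus and CA1 labeling is weaker, even with Wfs1-Cre.

2. Why could combining all recordings mislead them?

Ventral cases supply CA1 cells with less tau exposure, potentially hiding an effect. They should classify injection sites blind to the results and analyze the placements separately.

3. How can they verify the choice?

Because the supporting evidence is thin, they should trace axons from both depths with a Cre-dependent reporter beforehand.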